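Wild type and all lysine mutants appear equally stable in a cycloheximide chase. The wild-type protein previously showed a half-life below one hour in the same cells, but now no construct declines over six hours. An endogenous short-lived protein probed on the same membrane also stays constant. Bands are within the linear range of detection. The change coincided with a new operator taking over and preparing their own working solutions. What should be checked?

The cycloheximide is most likely not blocking translation, since the endogenous control has also stopped declining. Check these in order:

1. Review the stock and dilution with the operator, including the bottle, weighing and units. A typical stock is 50 to 100 mg/mL in DMSO, used at 50 to 100 µg/mL. Confusing µM with µg/mL gives about 3.5 times too little. Make a fresh stock, dissolve it fully and freeze aliquots.
2. Watch how it is added. It should be premixed into warm medium and stay on the cells throughout the chase.
3. Confirm that no MG132 or other proteasome inhibitor is getting in through a mislabeled tube or a misread protocol.

The quickest test is to treat wild type with the current solution, fresh cycloheximide and vehicle, harvesting at zero, one and three hours. In parallel wells, add 10 µg/mL puromycin for the last ten minutes and blot with anti-puromycin. Working cycloheximide should nearly abolish the smear.

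If only the fresh solution restores decay, discard the old one. If neither blocks translation, try a new lot or emetine. If translation is blocked but the proteins persist, replace the medium and other solutions, then thaw fresh cells. Repeat the mutants once wild type decays normally, because the current chases say nothing about their stability.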